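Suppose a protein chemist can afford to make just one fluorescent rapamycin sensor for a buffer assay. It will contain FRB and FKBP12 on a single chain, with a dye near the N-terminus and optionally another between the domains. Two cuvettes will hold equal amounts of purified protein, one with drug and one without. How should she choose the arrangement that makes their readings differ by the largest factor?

Let the first dye emit F without rapamycin and F + D with it, where D is the light recovered as binding relieves quenching. The response is then R = 1 + D/F.

Adding a constant fluorescence B gives R = 1 + D/(F + B), which is smaller. Adding quenching can raise R only if binding releases it. A second dye therefore carries no automatic benefit.

Algebra cannot say how a given protein behaves, so the choice rests on known behaviour. Double labelling can help antibody sensors, whereas a linker dye lowers R in this fusion. Whether it contributes constant light or unrelieved quenching is unknown.

With one N-terminal dye, R is larger when FRB precedes FKBP12. The likely explanation is that FRB's four tryptophans, against one in FKBP12, supply more quenching to relieve, though geometry could account for it instead.

Finally, ATTO520 beats tetramethylrhodamine and ATTO590, reaching an R of about 1.5 in that layout. She should make one chain running from N-terminal ATTO520 through a short flexible spacer, FRB and an unlabelled linker to FKBP12.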